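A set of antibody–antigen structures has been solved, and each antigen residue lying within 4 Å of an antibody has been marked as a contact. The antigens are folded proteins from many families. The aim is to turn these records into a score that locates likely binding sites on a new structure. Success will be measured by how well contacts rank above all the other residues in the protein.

Start with how a residue becomes a contact. It must lie at the surface, and an antibody must then bind that part of the surface. Thus, approximately, P(contact) = P(surface) × P(contact | surface).

Composition says much about the first factor, since cores are rich in hydrophobic residues, and much less about the second. Ranking every residue rewards both. Comparing contacts only with exposed residues conditions away the stronger factor, so the background must contain every non-contact residue, buried ones included.

For amino acid a, Bayes' rule gives the log-odds of contact as a constant plus

L(a) = log[p(a | contact)/p(a | any non-contact)].

Estimate this with pseudocounts, in training folds split by homology. Antibodies bind regions, so pool the neighbours within Cα distance k:

S(i) = Σ_j (1 − 0.8d_ij/k) L(a_j).

Tune k, starting near 22 Å. Finally, tune α in (1 − α)S + αE, where E is the negated neighbour count in the half-sphere facing the side chain. Expect E to add only about 0.01 AUC. It does not fully repair a surface-only table, probably because regional composition carries information that geometry misses.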